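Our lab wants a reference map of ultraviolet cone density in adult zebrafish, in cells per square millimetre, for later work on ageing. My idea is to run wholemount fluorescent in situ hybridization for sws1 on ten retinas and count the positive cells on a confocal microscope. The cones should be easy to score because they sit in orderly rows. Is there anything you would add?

Add a validation on the first few fish. In the anemonefish Amphiprion akindynos, hybridized wholemounts tend to yield lower and less consistent densities than unhybridized ones, by a margin that hasn't been pinned down. Zebrafish may or may not behave that way, but a low baseline could hide later cone loss.

Hybridize one eye and simply fix its partner. In the hybridized retina, count the short single cones under brightfield and the sws1-positive cells under fluorescence in identical fields, sampling dim areas as well as bright ones. Then count short single cones at equivalent positions in the partner, correcting for shrinkage.

Fewer cones in brightfield suggests that cells have been lost, in which case your map should come from unhybridized eyes. A normal brightfield count with fewer fluorescent cells suggests missed labelling, so improve the staining or count that cone type in brightfield. Build the reference map directly from sws1 signal only if all three counts agree.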